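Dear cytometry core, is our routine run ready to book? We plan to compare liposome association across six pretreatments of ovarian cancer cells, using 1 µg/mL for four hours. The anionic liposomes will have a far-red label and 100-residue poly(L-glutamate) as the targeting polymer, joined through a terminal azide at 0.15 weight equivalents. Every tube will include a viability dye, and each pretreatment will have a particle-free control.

Dead cells soaking up particles would normally be our first query, but your viability dye lets us exclude them.

We are less sure about relying on a molecule for targeting without testing it in the form in which it is mounted. When polymers are fastened at one end and closely spaced, they probably swell into a brush that keeps the carrier off the cell. The result can be worse than no coating.

Your terminal linkage and near-maximal loading fit that description. In one ovarian cancer line, this design falls about tenfold below bare liposomes despite similar charge. The tenfold improvement belongs to poly(L-glutamate) adsorbed over poly(L-arginine). Some grafts do raise uptake, including hyaluronan in CD44-rich liver cancer cells, but yours could sit so near background that an inhibitory pretreatment would look inactive.

Please book a short session first. Bring untreated cells, cells given bare liposomes at 1 µg/mL, and cells given your preparation at 1, 3, 10 and 20 µg/mL, along with the brightness of each stock. We will calculate association relative to bare and look for a dose with adequate signal, good viability and clean washes. If there is none, use bare or layered particles for the six pretreatments.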